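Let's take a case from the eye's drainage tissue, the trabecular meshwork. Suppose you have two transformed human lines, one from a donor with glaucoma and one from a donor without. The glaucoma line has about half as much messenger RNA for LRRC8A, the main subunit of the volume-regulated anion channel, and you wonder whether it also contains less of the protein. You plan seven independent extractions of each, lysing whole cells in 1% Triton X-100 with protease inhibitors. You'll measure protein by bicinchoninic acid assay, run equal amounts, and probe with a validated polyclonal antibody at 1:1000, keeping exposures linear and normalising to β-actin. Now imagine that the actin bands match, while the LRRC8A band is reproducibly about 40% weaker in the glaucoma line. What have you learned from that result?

My first thought is whether the band represents all the LRRC8A in the cells. It is a membrane protein, and if insoluble material is spun out, a line that held more of it in a Triton-resistant fraction would appear to have less. But 1% Triton generally extracts this kind of channel well, from internal membranes as well as the surface. To create the whole difference, the glaucoma line would have to leave behind an extra 40% of what the control line yields. Nothing here suggests that, and the halved messenger RNA already predicts a fall of about the observed size.

I also wonder about actin, since trabecular meshwork cells can remodel their cytoskeleton in glaucoma. To manufacture this result through normalisation, the actin signal would need to be about 1.7 times higher in the glaucoma line. Here the lanes were loaded by an independent protein assay, the actin bands match, and the exposures are linear. The LRRC8A band is weaker before any normalisation, so I can dismiss that explanation.

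Then I consider how far the comparison reaches. Seven extractions establish a reproducible difference between these lines, but each comes from one donor and one transformation. Either could produce a difference this large without glaucoma being responsible. That would matter for a claim about patients, but the question asked was whether this line contains less protein.

I have learned that it does: the glaucoma-derived line has about 40% less LRRC8A per unit of extracted protein than the comparison line, in good agreement with its lower messenger RNA. Reduced transcript abundance is the simplest explanation. Whether surface channels and swelling-activated current fall too, and whether glaucoma is the cause, are separate questions.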